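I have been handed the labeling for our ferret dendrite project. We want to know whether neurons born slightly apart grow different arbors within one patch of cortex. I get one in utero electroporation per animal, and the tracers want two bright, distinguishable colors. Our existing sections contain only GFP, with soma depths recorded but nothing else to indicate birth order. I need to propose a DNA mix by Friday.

My first thought is to mix red and green plasmids, but similar plasmids will mostly enter the same cells. I need them to differ in mobility.

Which would mark the younger neurons? Dilution suggests that a large plasmid runs out early and stays in deep cells, but in mouse cortex the bias goes the other way. The tissue apparently acts like a gel. Small DNA reaches older cells already moving away from the ventricle, while large DNA mainly enters cells lining it. Their later-born progeny overtake the others and settle on top.

A large fluorescent reporter could be too dim for tracing, so I will use a small red-to-green Cre-switchable reporter at about 2 µg/µL and a substantially larger Cre plasmid at 15–25 ng/µL. Green should then favor later-born, superficial neurons.

First I will run both preparations uncut to check supercoiling, and I will handle the stocks cold. Then I will titrate each Cre stock toward equal color counts, comparing doses between hemispheres. I must resist adding plenty, since around 150 ng/µL can eliminate red and dim green.

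I will measure every soma's distance from the pia and calculate red minus green mean depth within each brain, expecting a positive value. Animals are my replicates. Absolute depths depend too much on field strength and embryo age.

I also need a size-matched fluorescent pair, which should co-express without an offset, and a fluorophore swap, since dim, deep cells could fool me. For directly fluorescent pairs, I will make mass concentration proportional to length and keep the total at or below about 4 µg/µL. That equalizes copies without removing any mobility bias.

The mouse evidence is thin, especially for supercoiling, and penetration is only inferred. I cannot calculate a ferret offset, so Friday's proposal will request a pilot and promise, at best, overlapping cohorts.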